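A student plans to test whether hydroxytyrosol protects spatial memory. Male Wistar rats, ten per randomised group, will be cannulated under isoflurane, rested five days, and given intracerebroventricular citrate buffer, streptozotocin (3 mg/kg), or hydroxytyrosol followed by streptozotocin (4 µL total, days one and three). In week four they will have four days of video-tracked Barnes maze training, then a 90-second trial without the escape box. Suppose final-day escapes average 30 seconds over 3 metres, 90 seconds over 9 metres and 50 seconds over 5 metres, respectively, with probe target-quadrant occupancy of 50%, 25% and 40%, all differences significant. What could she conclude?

Longer escape times could reflect sickness or slow movement after streptozotocin. To explain the latencies, however, those rats would have to move at a third of the control speed. Dividing distance by time gives 0.1 metres per second in all three groups, so the extra time comes from longer routes.

Another possibility is that treated rats escape sooner through greater motivation or by checking holes in sequence, without remembering the location. The probe argues against this. With the box removed, a non-spatial search should give about 25% target occupancy, as seen with streptozotocin alone. Controls at 50% and hydroxytyrosol-treated rats at 40% favour the correct region, in agreement with their shorter paths.

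She can therefore conclude that hydroxytyrosol pretreatment partly protects spatial learning and memory against streptozotocin in these male rats. It prevents about two thirds of the deficit in latency and distance (40 of 60 seconds and 4 of 6 metres) and 60% of the probe deficit (15 of 25 percentage points), with performance still significantly below control. Because it was given before the insult and before training, the finding concerns prevention and covers learning and retention together.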